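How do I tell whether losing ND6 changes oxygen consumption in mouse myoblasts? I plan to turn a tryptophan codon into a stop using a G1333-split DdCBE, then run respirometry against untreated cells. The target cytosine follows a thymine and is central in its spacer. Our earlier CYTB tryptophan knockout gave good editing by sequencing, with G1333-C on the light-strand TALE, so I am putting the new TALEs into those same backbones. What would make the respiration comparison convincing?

A quick comparison could make ND6 look dispensable simply because too few genomes were edited. Your CYTB layout is probably backwards for this gene.

Tryptophan stops require editing the noncoding strand. ND6 alone among the mouse mitochondrial protein genes has its coding sequence on the heavy strand, so your cytosine is on the light strand. G1333-C belongs on the TALE recognizing the strand opposite the cytosine. Put it on the heavy-strand TALE, with G1333-N on the light-strand TALE.

Support for this rule is limited, especially for light-strand targets, so transfect both arrangements and sequence sorted cells after a week. With a good pair, allow about four rounds to approach homoplasmy.

Stray mutations could also cause a defect that you would blame on ND6. Sequence the whole mitochondrial genome and divide mean non-target C-to-T frequency by the untreated value. If the ratio is well above one, lower expression with a 3′ hammerhead ribozyme, T2A-linked monomers or both. Measure respiration once the stop is abundant and that ratio is near one.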